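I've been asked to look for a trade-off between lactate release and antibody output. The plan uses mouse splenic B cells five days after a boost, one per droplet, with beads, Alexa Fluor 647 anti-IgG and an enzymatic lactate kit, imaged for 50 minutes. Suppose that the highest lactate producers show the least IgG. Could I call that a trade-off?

Both numbers come out of one tiny reaction vessel, so they needn't be independent. If a cell's state, combined with one assay's reagents, harms the other's reporter, a correlation can arise from measurement alone.

That route exists here. Given the kit, some B cells wipe out the dye's fluorescence, apparently by oxidation, and they tend to release more lactate. If I read failed detection as low secretion, I could manufacture the trade-off.

So I must first establish whose IgG is measurable. I'll run the cells with and without kit, recording whole-droplet intensity every ten minutes. Percentage losses beyond the median plus three standard deviations of occupied, kit-free droplets get marked unmeasurable. I'll report their share and compare the rest with kit-free secretion. If many fade, any correlation will describe only a selected group, short of the very high-lactate cells I care about.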